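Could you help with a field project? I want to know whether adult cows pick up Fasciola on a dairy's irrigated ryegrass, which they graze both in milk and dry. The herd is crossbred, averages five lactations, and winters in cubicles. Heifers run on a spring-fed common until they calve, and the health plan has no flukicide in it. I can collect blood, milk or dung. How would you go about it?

I'd start from the fact that your subjects reach the site with a past. Unless you know their status on arrival, anything durable that they brought along is counted as newly acquired, and the site looks worse than it is.

For your cows, that past is the common. It's tempting to think that it can't matter five lactations later, since cattle shed most of their flukes within two years. But a small remnant probably goes on stimulating antibody, and untreated cows can apparently remain positive for years in large numbers. Nobody knows the upper limit. You could find most old cows positive and be wrong about the ryegrass.

Take blood before turnout from heifers starting their second season, first-lactation animals and your oldest cows, and keep the ELISA results as numbers. Test the cows' dung too, remembering that a positive shows live flukes without dating them. Antibody that wanes across the age groups, with hardly any eggs, favours persistence. Strong antibody and coproantigen in the oldest, with several passing eggs, favours reinfection. Your firmest evidence will come from cows that start out negative, so test their blood again at housing and their dung in winter.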